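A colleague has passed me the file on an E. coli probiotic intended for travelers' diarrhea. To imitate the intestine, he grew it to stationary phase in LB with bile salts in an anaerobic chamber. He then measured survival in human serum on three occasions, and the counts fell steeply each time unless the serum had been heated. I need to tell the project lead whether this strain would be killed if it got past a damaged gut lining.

Every one of his cultures was still in LB. Bile, anaerobiosis and stationary phase sound intestinal, but I cannot assume they substitute for growth in minimal medium. An E. coli that complement kills after rich broth may multiply in the same serum after M9 glucose, and the effect varies too much between strains for me to apply a correction.

So I need parallel cultures in LB and M9 with 0.4% glucose, leaving out yeast extract, casamino acids and added iron. I'll wash the starters to limit carryover and match growth phase at harvest. Washed cells will go directly into nine volumes of normal or heat-inactivated serum. I'll divide the one-hour and three-hour counts by the starting count and report the worst case, including any ratio above one.

The resemblance between minimal-medium and gut-derived cells rests on sparse mouse evidence. If my media disagree, I'll request germ-free mice, colonize them with this strain for five days, and test bacteria washed from fresh feces without regrowing them. Until then, I won't call it serum-sensitive.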